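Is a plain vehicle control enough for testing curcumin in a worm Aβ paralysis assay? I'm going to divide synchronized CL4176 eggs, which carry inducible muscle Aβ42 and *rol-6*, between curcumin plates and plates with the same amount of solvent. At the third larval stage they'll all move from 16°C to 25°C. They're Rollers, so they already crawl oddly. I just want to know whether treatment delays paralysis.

Go ahead with the vehicle control you've planned. Shift both sets of plates together, score them blind with one definition of paralysis, and repeat the assay with fresh batches of worms.

The Roller marker becomes a concern when the comparison is between differently marked strains. In this assay, *rol-6* strains paralyze later than those carrying the same Aβ construct with intestinal GFP, though that is practical lore with no confirmed explanation. Someone testing a Roller against a GFP control could mistake the lag for protection, and would need strains with a common marker and similar Aβ levels.

Your two groups both come from one batch of CL4176. They have the same marker and the same integrated array, so whatever those contribute to timing is present on both sets of plates. You have no reason to add a GFP strain or build anything new.

Compare the two paralysis curves in the usual way. If the treated worms are consistently later, conclude that curcumin delays paralysis in CL4176.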